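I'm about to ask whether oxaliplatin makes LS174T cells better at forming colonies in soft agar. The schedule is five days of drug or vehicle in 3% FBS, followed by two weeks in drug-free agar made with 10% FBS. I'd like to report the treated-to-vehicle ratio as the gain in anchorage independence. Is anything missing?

You need untreated cells from 10% FBS as well. Though the evidence is only anecdotal, about five days in 3% leaves LS174T growing poorly even in agar with 10%. Your ratio could therefore be large without oxaliplatin adding any new ability.

Harvest all groups alike and plate equal viable numbers. If both untreated groups perform similarly, use your ratio. If the 3% group trails, keep both controls, add oxaliplatin in 10% FBS, and call it a gain over normal only if those cells outgrow untreated cells from 10%.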